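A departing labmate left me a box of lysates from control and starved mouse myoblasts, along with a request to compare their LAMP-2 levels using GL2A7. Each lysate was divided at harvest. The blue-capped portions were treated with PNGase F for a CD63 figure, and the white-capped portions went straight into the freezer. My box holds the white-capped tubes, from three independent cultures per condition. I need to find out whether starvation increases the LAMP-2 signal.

Rejecting GL2A7 because this project involved PNGase F would be a hasty mistake that wastes a suitable antibody. The expected blank lane arises when the mouse LAMP-2 being probed has itself been digested. Even that varies between labs, so before using the blue tubes I would check a digest against a mock and obtain an antibody validated on deglycosylated LAMP-2.

My white tubes never received enzyme. Their glycans are still attached, and I can run an ordinary GL2A7 western.

I will measure protein concentrations and use a dilution series to find a load within the linear range. Then I will run equal amounts of all six samples together, transfer them, stain for total protein and probe with GL2A7 and an anti-rat secondary.

I expect a broad band around 100-110 kDa. I will integrate the whole band, subtract background and normalize to total protein. Dividing the starved mean by the control mean gives the fold change, which I will report with the spread among cultures.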